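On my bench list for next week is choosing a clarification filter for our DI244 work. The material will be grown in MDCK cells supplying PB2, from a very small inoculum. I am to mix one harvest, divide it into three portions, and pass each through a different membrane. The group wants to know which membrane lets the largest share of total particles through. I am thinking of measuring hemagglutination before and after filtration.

Does the small inoculum matter? It would if I were comparing separately grown batches as antivirals, since very low production multiplicity gives normal titers with much weaker interference. Here all three portions come from the same mixed harvest, and the quantity wanted is total particles. Hemagglutination depends on the particle surface, regardless of which segments are inside, so it answers this question directly.

I'll keep an unfiltered sample and put equal volumes through equal membrane areas, recording how much liquid comes out of each. Then I'll titrate the feed and all three filtrates together, in duplicate twofold series, with the same red cells and a buffer-only control.

For each membrane, percent recovery is 100 times the filtrate titer times its volume, divided by the product of feed titer and feed volume. A one-well difference is within the assay's ordinary scatter, so close results get a repeat with finer dilution steps.

I'll use hemagglutination as planned and choose the membrane with the highest recovery.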